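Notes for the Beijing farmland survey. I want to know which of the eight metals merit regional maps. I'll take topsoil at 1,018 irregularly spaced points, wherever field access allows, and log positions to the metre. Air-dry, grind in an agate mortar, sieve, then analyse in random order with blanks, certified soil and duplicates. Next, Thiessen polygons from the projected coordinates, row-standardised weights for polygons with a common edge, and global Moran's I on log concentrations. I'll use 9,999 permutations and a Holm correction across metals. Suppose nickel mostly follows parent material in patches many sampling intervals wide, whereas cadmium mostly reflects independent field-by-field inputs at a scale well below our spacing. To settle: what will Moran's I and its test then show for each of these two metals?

I'm thinking first about what Moran's I compares: each site's departure from the mean log concentration against the average departure of its neighbours. If nickel patches span many sampling intervals, most neighbours share parent material and deviate together. If cadmium inputs are independent between fields much smaller than the spacing, neighbours are effectively separate draws, however large the concentrations.

Would counting corner contacts as well as shared edges change that? On a square grid it can matter, but Thiessen polygons from irregular points almost always meet three at a vertex, where every pair already shares an edge. A corner-only contact needs four sites lying exactly on an otherwise empty circle. With positions logged to the metre, that should affect almost none of roughly 3,000 links, so I can dismiss it.

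I also wonder whether access-driven sampling could put neighbouring points in the same field, giving cadmium some positive correlation. With about six neighbours per site, the null standard deviation of I is roughly 0.02. Around five percent of links would need to join nearly identical samples to produce a convincing signal, which is unlikely if fields really are well below the spacing. A weak geological contribution to cadmium could be detected with this many sites, so the size of I matters alongside its significance.

I expect nickel to show a substantial positive I, perhaps roughly 0.5 or higher depending on local noise. It should exceed every permutation, giving a one-sided p of 0.0001 and a Holm-adjusted value of at most 0.0008. Cadmium should lie near the null expectation of −1/1,017, about −0.001, and will most likely be nonsignificant. Nickel would merit a regional map, while cadmium would not support interpolation at this spacing, although individual fields could still be heavily contaminated.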